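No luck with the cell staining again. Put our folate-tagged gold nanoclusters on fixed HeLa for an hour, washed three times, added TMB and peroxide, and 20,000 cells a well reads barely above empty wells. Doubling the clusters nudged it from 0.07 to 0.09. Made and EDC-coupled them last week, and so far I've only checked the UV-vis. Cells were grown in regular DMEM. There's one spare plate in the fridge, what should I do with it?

Keep the plate in the fridge until you know the clusters can turn over TMB. Weak catalysis is my best bet, and UV-vis establishes neither activity nor coupling.

1. Test activity without cells. Compare dilutions of tagged and untagged clusters in pH 4 acetate with 0.5 mM TMB and 100 mM fresh peroxide. Ready-made ELISA substrate has too little peroxide for most clusters. If only the untagged ones work, couple less heavily. If both are blank at a hundredth of your staining dose, you probably need a stronger catalyst. If yours are glutathione-capped and made without base, remake them with NaOH added to about pH 10 before heating, which can make them much more active. Confirm the gain in the same acidic assay before coupling.

2. Consider receptor levels. Regular DMEM is rich in folate, which can lower receptor expression. Stain a few spare wells with a folate receptor alpha antibody. If it's weak, grow new cells in folate-free RPMI for about a week, or use KB cells.

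3. Check the conjugate. Leftover free folate competes for binding, so wash on a 3 kDa filter until the filtrate stops absorbing at 280 nm, then look for retained folate against untagged clusters.

If the clusters pass, block the remaining wells with 1% BSA and compare tagged, untagged, tagged plus 1 mM free folate, and no clusters, in triplicate. Develop for 30 minutes at 37 °C. Signal that free folate suppresses indicates specific binding. If everything stays flat despite receptor being present, switch to antibody and HRP detection.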